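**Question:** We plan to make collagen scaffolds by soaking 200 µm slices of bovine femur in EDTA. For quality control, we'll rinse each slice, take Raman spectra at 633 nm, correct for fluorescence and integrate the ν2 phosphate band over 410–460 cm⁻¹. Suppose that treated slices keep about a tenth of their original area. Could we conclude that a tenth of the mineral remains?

**Best answer:** You would be measuring a trace of one substance through a great deal of another, with a window assumed to belong to the trace. A detector counts everything that arrives in that window, so as the target dwindles, its neighbours supply more and more of the reading. Plant scientists meet this in frozen leaves, where the fluorescence of one photosystem trails under the band of the other and gets credited to it.

Your neighbour is the scaffold itself. Bone matrix scatters in this region, and even fully demineralised bone can give an area of the order you describe. You could end up rejecting good slices for mineral that they don't contain.

The matrix has a shoulder near 393 cm⁻¹, spanning roughly 380–410, and narrowing the window doesn't exclude all the organic signal. Don't anchor a baseline on the shoulder either, since that removes real phosphate. Fit 375–500 cm⁻¹ with five non-negative Gaussians, one confined to 388–397 and four started near 420, 430, 450 and 460. Sum only those four. Before calling a small remainder mineral, scale a spectrum of exhaustively demineralised bone to your amide III band to estimate how much matrix still lies beneath them.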